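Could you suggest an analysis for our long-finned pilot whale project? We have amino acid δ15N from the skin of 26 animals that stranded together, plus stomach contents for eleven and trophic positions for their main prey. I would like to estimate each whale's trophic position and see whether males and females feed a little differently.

Start by testing the proline–phenylalanine estimate, TP = 1 + (Pro − Phe − 3.1)/4.5, on those eleven. Compare it with one plus their diet-weighted mean prey TP, and proceed only if they roughly agree. It is credible for Norwegian killer whale skin, but other labs' results are inconsistent, and it can misorder species.

Skip the conventional glutamic acid equation, which assumes too much enrichment and reads low in whales.

Restrict comparisons to this population's skin. For slight dietary differences, cluster the multi-amino-acid profiles and see where each sex falls. Threonine offers no reliable shortcut.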